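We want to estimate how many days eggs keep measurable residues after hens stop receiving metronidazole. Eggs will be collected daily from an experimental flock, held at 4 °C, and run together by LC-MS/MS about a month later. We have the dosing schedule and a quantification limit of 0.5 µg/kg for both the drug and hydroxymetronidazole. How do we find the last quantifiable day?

Each reading equals the concentration at laying times the fraction surviving storage. After a refrigerated month, that fraction is roughly 0.4 for metronidazole and 0.25 for its metabolite. Reaching 0.5 µg/kg therefore requires starting near 0.5/0.4 = 1.25 or 0.5/0.25 = 2 µg/kg, so the flock would appear to clear too early.

Keep the fraction near one: homogenise eggs on collection, assay a portion, and freeze aliquots at −20 °C for analysis within a month. Then find the last day either compound reaches the limit. These fractions rest on limited evidence and cannot correct results, so check stored aliquots against their initial readings.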